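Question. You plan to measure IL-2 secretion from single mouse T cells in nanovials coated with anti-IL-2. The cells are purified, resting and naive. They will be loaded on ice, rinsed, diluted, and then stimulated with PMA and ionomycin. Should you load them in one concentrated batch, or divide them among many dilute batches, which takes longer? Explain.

Model answer. Crowding cells among capture surfaces invites misattribution, because a product released by one cell can lodge beside another and stay there. Plasma cells have this problem even on ice. They need soluble anti-IgG before they meet the nanovials, followed by a rinse before warming, or non-secretors acquire signal.

However, transfer during loading requires that the product already be present. Resting naive T cells make essentially no IL-2 until activated, and these receive their stimulus only after loading, rinsing and dilution. While they are crowded, they have nothing to pass around.

Choose the single concentrated batch, with no blocking antibody. Dividing it would add handling without removing any background. Load on ice, rinse away free cells, dilute and stimulate as planned, and allow the few hours that T cells need to make IL-2 before staining.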